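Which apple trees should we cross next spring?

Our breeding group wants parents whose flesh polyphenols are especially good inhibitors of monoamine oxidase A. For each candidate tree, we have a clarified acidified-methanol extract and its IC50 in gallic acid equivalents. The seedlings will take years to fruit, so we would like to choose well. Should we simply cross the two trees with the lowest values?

Best answer: Those values arise from everything that stays dissolved during extraction, which in apple can include substantial thaumatin-like protein. That protein fraction also inhibits your enzyme, so the ranking could partly reflect protein content.

Before choosing, screen the extracts by SDS-PAGE for a Coomassie band around 33 kDa. Where it is present, remove the protein by non-denaturing gel filtration, collecting the late-eluting phenolics too. Confirm that the band is gone, remeasure phenolics and rank the trees on fresh IC50 values. Evidence is limited to one cultivar, so check every candidate.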